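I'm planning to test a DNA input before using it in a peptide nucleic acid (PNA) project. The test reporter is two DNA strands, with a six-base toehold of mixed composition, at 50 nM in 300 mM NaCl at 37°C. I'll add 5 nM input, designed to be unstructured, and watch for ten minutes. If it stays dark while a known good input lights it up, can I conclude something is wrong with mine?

This resembles a situation where a borrowed deadline condemns a good reagent. That requires the rule to come from one class of molecule and be applied to another. It happens when DNA timing is used for PNA toeholds: in these conditions they keep gaining speed through ten bases, yet only approach 10⁵ M⁻¹s⁻¹, so even those need minutes to tens of minutes.

Your test reporter, however, is two DNA strands, exactly what the usual rule describes. Six bases typically give around 10⁶ M⁻¹s⁻¹, which means 90% signal in about 46 seconds at 50 nM. Ten minutes is ample. Run it as written, and if only your input stays dark, check its sequence, concentration and integrity.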